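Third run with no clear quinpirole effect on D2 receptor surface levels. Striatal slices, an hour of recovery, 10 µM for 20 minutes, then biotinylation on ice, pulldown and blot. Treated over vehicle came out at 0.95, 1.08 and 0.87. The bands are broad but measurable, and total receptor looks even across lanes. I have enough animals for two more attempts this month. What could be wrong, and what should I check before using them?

My best bet is that the assay can't see a small effect. D2 internalizes only modestly in striatum, and my scatter could hide a 15% loss. Before using more animals, I should check that the band really is D2, since many antibodies fail knockout controls. I can run striatum against knockout lysate, or cerebellum, and look for a shift with PNGase F.

Next is intracellular contamination from damaged cells. I'll reprobe the pulldowns for GAPDH or calnexin and run a dilution series to check linearity. Contamination would call for gentler cutting and thorough quenching with 100 mM glycine.

The third possibility is that dopamine released during cutting and recovery has already internalized the responsive pool. If the blots pass, I'll use one attempt to compare slices biotinylated immediately, after normal recovery, and after recovery in 1 to 10 µM sulpiride. A drop that sulpiride prevents would implicate dopamine. Both recovered groups then get a thorough washout and vehicle or fresh quinpirole for 30 minutes at 34 °C, since room temperature slows endocytosis. Pairing hemislices should cut the scatter, and NMDA-induced loss of surface GluA1 can be my positive control.

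If that control works and D2 stays flat, I'll save the last animals for a functional readout, such as desensitization of quinpirole's inhibition of dopamine release.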